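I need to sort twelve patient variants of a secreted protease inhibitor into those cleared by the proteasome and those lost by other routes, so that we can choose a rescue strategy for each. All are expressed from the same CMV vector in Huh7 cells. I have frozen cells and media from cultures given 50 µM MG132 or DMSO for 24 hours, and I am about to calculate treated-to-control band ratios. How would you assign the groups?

The usual approach calls high ratios proteasomal and low ratios something else, which wrongly assumes that CMV holds synthesis constant. A day of high-dose MG132 can reduce transgene mRNA and leave severalfold less protein in both cells and medium. True substrates could then receive the wrong rescue strategy.

Before grouping anything, measure each variant's transcript in treated and control cells. Use DNase, include controls without reverse transcriptase, verify reference gene stability at equal RNA input, and calculate 2^(−ΔΔCt). Set this beside the protein change in lysate, medium and insoluble pellet. Wherever mRNA and protein both decline, label the variant unresolved.

Next, test 1–10 µM for 2–8 hours, and take the gentlest condition that builds up polyubiquitin without reducing viability or transcript. Follow turnover in a short chase, then repeat with epoxomicin. Assign a variant to the proteasomal group when both drugs slow its loss in viable cells.

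Support for this reversal is limited, and CMV expression sometimes rises instead, so the RNA check applies to your high ratios too.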